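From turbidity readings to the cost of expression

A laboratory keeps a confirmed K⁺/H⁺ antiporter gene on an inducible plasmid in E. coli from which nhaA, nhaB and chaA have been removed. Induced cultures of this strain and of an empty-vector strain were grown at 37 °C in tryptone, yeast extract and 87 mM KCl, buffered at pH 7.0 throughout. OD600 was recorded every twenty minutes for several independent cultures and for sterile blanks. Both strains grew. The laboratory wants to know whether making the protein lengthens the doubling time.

Begin with what limits growth. At pH 8.0 this host struggles with alkali, and added potassium relieves that stress, allowing an empty-vector control to grow and obscuring rescue by an antiporter. These cultures stayed at pH 7.0, where the host grows with or without added KCl and needs no rescue. Growth of the control is therefore expected, the medium is suitable, and the ordinary comparison of growth rates applies.

While nutrients are plentiful, each unit of biomass makes new biomass at a constant rate μ. Thus dX/dt = μX, which integrates to X(t) = X₀ exp(μt).

In a sufficiently dilute culture, the instrument reports a blank value B plus a signal proportional to biomass, so OD = B + cX. Subtracting the blank and taking logarithms gives

ln(OD − B) = ln(cX₀) + μt.

Inoculum size affects only the intercept, while the slope is the growth rate. Biomass doubles when exp(μt) = 2, so the doubling time is ln(2)/μ. The procedure follows directly.

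1. Subtract the sterile blank from each reading.
2. Plot the natural logarithm of the corrected OD600 against time for each culture.
3. Select the straight portion, excluding the lag, readings close to the blank, readings above the instrument's linear range and the approach to stationary phase.
4. Fit a line to that portion to obtain μ, and calculate ln(2)/μ.
5. Average the results for each strain, treating independent cultures as the replicates. Successive readings from one culture are not independent.
6. Report the difference in doubling times with its confidence interval. The fractional growth cost is 1 − μ(antiporter)/μ(vector).

A reliably longer doubling time means that the induced construct slows growth in this medium. If the interval includes zero, no cost has been demonstrated, and its upper limit shows how large a cost remains compatible with the data.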